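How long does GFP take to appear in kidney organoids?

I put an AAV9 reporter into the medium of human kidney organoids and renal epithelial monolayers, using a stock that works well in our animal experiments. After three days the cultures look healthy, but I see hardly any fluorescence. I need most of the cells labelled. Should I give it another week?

Try AAV6 before waiting. Success in animals is a poor guide to culture. On human renal monolayers, AAV6 can label almost everything, whereas AAV2 reaches around one cell in ten and AAV9 fewer still. It can also light up most of an organoid.

Run all three with identical reporter cassettes at 100,000 vector genomes per cell. At 72 hours, measure GFP in live single cells by flow cytometry, gating on untreated cells. The organoid evidence is thin, so inspect your own cores in sections. Consider timing or penetration once the capsid is settled.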